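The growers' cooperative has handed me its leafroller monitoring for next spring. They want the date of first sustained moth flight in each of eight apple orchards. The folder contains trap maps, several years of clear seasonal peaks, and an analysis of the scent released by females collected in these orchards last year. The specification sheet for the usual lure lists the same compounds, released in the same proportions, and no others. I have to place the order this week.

What would make me change lures? Trouble arises when local insects emit something different from the commercial mixture, which can happen even with a long-established regional product. Then it pays to copy their emissions and test a version lacking the signature ingredient. Here the analysis and the specification already agree. Nothing is missing, and there is no extra compound to remove, so a blend trial has no mismatch to fix. I am ordering the usual lure, hanging the traps before emergence, and reading first sustained flight from the counts as before.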